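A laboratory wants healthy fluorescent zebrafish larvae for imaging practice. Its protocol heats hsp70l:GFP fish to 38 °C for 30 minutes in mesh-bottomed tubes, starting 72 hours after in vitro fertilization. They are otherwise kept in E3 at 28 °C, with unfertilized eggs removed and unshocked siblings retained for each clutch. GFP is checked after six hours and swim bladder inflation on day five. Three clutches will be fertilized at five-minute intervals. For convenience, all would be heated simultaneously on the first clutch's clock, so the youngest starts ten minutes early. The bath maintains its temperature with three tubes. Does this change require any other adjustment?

Ten minutes out of 72 hours is about a quarter of one percent of the larvae's age. Siblings in a single dish at 28 °C differ in developmental progress by more than that, and the middle clutch is only five minutes off.

Is there a sharp transition that the youngest clutch could miss? Minutes can matter just after fertilization, when a heat shock may interfere with the first division and alter ploidy. These fish will be three days past that point, around hatching, and the hsp70l promoter has long been inducible. Nothing about their response or heat tolerance should turn on ten minutes.

Could sharing the bath change the dose? It holds its temperature with three tubes, and the mesh bottoms let warm water reach the larvae directly. Each clutch still receives 38 °C for 30 minutes. Separate tubes also keep the clutches identifiable, so each can be compared with its own unshocked siblings.

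Do the later observations shift? The GFP check is timed from the shock, so all three get the same six hours for expression and maturation. Swim bladder inflation on day five unfolds over many hours and will not register such a small age difference. Unfertilized eggs are already removed, and heating the clutches together does nothing to rearing conditions.

The remaining way to waste the effort would be for larvae to pass both checks and still be unsuitable. Subtle effects of heat stress might matter in a physiological study, but they would occur equally on the original schedule. For imaging practice, visible fluorescence and healthy development are the very properties wanted, and both are observed directly.

No other adjustment is needed. Heat all three clutches together on the first clutch's clock and follow the rest of the protocol unchanged.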